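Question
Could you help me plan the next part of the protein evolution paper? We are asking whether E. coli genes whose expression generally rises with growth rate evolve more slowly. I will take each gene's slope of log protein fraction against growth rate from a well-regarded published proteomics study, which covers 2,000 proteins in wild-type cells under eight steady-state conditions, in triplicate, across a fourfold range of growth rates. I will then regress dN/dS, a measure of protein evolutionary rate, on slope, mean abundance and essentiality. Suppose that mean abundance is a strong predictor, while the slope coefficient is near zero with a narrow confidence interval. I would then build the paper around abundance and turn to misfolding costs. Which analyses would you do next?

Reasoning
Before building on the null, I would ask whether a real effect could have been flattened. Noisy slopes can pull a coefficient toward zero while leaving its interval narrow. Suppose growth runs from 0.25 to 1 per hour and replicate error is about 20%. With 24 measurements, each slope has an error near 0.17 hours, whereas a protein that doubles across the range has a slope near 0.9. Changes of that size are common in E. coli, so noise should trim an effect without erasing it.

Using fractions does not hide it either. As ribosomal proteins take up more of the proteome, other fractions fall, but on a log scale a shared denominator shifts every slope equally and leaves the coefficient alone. But does replicate error capture how far a slope lies from a gene's general response? There are only eight conditions, each with its own regulation. An enzyme induced tenfold by the slowest medium alone acquires a slope near minus 1.8, twice the size of that doubling, and triplicates reproduce it faithfully. Any measurement bias tied to a condition repeats too. So 0.17 is only a floor, and many slopes could change sign in another panel.

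If much of the spread among slopes is peculiar to this dataset, the coefficient shrinks while 2,000 genes keep its interval narrow. Mean abundance spans orders of magnitude and suffers far less, so it has an unfair advantage. Abundance will probably stay strong, but your result could conceal a real effect of growth dependence.

I would next gather every suitable wild-type, steady-state dataset spanning at least a twofold range of growth rates, aiming for dozens of conditions overall. Fit slopes separately within each, so that laboratory offsets cannot pose as growth effects, average each gene's slopes with inverse-variance weights, and repeat your regression. Check how often signs agree between datasets, and rebuild the slopes from subsets of conditions to see whether the association is still strengthening as data accumulate. Turn to misfolding if the combined slopes are stable and their coefficient stays near zero.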